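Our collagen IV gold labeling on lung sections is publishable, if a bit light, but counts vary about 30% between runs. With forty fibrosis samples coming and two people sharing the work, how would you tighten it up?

I'd have each person own a stage across all forty samples, with one labeling and the other imaging and counting, and put sections from one reference block in every run. Balance fibrotic and control samples within runs so that a weak day can't look like biology.

First, find where the 30% comes from. Have both people count the same images, then compare three reference grids labeled together. Disagreement on images means you need firmer counting rules. If same-day grids vary as much as runs do, look at field sampling and grid handling.

Reserve one lot each of primary and gold, aliquot the primary, and keep the gold at 4°C. Standardize section age, drop volume, times, temperature and washes. Since the labeling is light, try the primary at its current, double and quadruple concentration once. Working near the plateau makes small errors matter less, provided background stays low. Then freeze the protocol.

Label duplicate grids in separate runs, with a no-primary control each time. Sample coded grids systematically from a random start, aiming for about 200 particles over at least 15 to 20 fields per sample. Report gold per square micron of basement membrane alongside its thickness, since thickening alone can raise counts per length. Agree beforehand when to repeat a run, say when the reference is over 20% off, and include run in the analysis.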